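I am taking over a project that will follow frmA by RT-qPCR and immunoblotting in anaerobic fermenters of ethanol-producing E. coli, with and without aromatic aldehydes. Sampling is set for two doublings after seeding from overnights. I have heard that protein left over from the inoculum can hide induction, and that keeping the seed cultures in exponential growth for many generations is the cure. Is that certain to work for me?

No, although it is worth a try. This early, the inhibitors raise frmA RNA while FrmA protein is abundant in both conditions and barely differs. A blot counts old and new protein alike, and a quarter of my biomass will come from the seed. Untreated cells express the gene more strongly in stationary phase, which makes a preloaded control my chief suspect. Still, my overnights might never get to that state, and FrmA might trail its message however I seed.

I will first blot both inocula for FrmA, with equal loading and signals in the linear range. Next I will seed treated and untreated fermenters from overnight and prolonged exponential precultures, and compare RNA and protein at two doublings. I will also sample after more than fivefold growth, when agreement across genes is better, though incomplete.

If the control overnight holds plenty of FrmA and exponential seed brings the protein into line with the RNA, I will adopt it. Otherwise I will keep the overnights and retain the later sample.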